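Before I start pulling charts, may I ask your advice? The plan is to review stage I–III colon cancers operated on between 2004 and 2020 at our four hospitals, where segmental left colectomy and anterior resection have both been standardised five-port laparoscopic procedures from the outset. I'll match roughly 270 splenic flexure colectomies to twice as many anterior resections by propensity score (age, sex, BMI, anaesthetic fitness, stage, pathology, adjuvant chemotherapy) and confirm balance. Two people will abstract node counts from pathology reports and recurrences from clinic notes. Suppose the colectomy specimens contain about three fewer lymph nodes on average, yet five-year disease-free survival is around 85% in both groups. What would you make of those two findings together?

My first thought is the 17-year span, because node retrieval and oncological care may have improved over it. To create a three-node gap, though, the operations would need to fall in very different periods. As a rough illustration, even a six-node rise between early and late years would require a 50-percentage-point imbalance in late cases. With both procedures standardised at the same hospitals throughout, I think that unlikely, and tabulating operation year will check it.

Next I wonder whether fewer nodes means missed positive nodes. That would matter if many specimens fell below twelve, so I would report that proportion. But understaging or inadequate clearance should make the colectomy group fare worse at the same recorded stage, and I see no sign of that here. Different segments carry different amounts of mesentery, which readily explains a modest gap.

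I would therefore read the findings as compatible: splenic flexure colectomy yields slightly fewer nodes, probably for anatomical reasons, with no evident loss of disease control relative to anterior resection. I would quote the survival difference with its confidence interval, roughly five or six percentage points either way, which argues against a large disadvantage while leaving room for a small one.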